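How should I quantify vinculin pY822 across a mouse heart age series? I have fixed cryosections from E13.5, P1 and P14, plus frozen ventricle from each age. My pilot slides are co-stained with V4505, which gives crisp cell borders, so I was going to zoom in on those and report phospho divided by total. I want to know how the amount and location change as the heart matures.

Measure pY822 throughout whole cardiomyocytes, and draw your regions without using the V4505 channel. In developing mouse heart, most pY822 appears as cytoplasmic puncta that neither V4505 nor V9131 labels. Cropping to borders or masking on total vinculin would therefore throw away most of what you want to measure. Phosphorylation may hide the epitopes by altering conformation, although that is unproven. The poor overlap is also a qualitative observation, so there is no coefficient to aim for.

1. Keep your three ages. Expect strong staining at E13.5, plenty around birth and little by P14. Uninjured adult heart makes a useful low-signal reference.

2. Stain new sections for pY822 with alpha-actinin to identify cardiomyocytes and N-cadherin to mark junctions.

3. Capture entire cells at high magnification, using single confocal planes or very thin projections so that puncta stay distinct. Present each channel, a merge, and insets covering both interior and border.

4. Verify the signal by removing its epitope. The strongest control is newborn Y822F heart, where the site cannot be phosphorylated and genuine puncta are absent. Phosphatase treatment and a second phospho-antibody are weaker substitutes. A punctum's lack of V4505 staining does not count against it.

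5. Set thresholds from negative controls, subtract background, and report mean pY822 intensity over the full cardiomyocyte area. For location, calculate mean junctional intensity divided by mean cytoplasmic intensity, where values above one indicate junctional enrichment. Skip the pixelwise phospho-to-total ratio, which cannot give a fraction phosphorylated when the antibodies see different pools.

6. Run your frozen ventricle on denaturing immunoblots. The phospho-band divided by the total band should fall with age, in step with the staining.

You may have seen junctional pY822 in images of adult rat infarct borders, neonatal hearts with raised non-muscle myosin contractility, or some epithelial cultures. Those patterns should not set your expectations for normal development.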